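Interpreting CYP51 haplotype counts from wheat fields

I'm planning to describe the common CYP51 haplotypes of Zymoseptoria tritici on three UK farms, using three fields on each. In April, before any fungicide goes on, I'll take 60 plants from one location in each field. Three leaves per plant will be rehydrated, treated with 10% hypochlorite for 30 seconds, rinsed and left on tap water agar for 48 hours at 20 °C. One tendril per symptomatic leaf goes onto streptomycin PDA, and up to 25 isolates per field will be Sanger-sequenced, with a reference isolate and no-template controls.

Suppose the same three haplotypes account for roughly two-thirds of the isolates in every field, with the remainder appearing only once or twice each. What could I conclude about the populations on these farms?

Sequencing an isolate of this haploid fungus reads its CYP51 haplotype directly, so the main question is what those isolates represent. One location per field could catch a patch of splash-dispersed clones and exaggerate their frequency. However, Z. tritici crops are generally founded by abundant, genetically diverse airborne ascospores, and small plots typically hold much of a field's diversity. Patchiness would have to be strong across 60 plants to change the common types. If it were, you would expect different haplotypes to dominate different spots, whereas you would have the same three in all nine. Spreading your 25 isolates across different plants will limit the remaining clonal duplication.

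Sample size matters more for the rare types. With 25 isolates, a haplotype at 5% is missed about 28% of the time, while one at 20% is almost never missed. The combined two-thirds share carries a 95% margin of roughly 20 percentage points per field, so modest differences between fields would be invisible.

You could conclude that these farms share three predominant CYP51 haplotypes, together making up about two-thirds of the sporulating population before spring spraying, alongside a diverse tail of less common ones. That fits a well-mixed regional population, plausibly shaped by past azole selection. It would not show that the populations consist of three clones, since recombination puts the same haplotype into many backgrounds, or that a haplotype unseen in one field is absent there. For describing the common haplotypes, your design is adequate.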